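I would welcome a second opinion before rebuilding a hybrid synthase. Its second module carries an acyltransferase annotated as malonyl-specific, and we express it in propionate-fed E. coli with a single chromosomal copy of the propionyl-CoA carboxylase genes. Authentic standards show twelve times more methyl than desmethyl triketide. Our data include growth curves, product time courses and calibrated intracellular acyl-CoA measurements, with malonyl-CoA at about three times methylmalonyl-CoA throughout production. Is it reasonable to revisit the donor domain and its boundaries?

Yes, go ahead with the enzyme work. Mostly methyl product can be a false alarm when propionate feeding leaves methylmalonyl-CoA far more abundant than malonyl-CoA. In such a host, you would add malonate import and activation before judging a swap. Your measurements show that malonyl-CoA is already the larger pool while product is forming, so that explanation does not apply.

Dividing your desmethyl-to-methyl ratio of 1/12 by the pool ratio of three gives a selectivity of about 1/36. That is a rough estimate, but the module clearly favours the methyl extender.

First, resequence the expression construct and make sure that no parent plasmid remains in the strain. Next, check the donor's specificity motifs against the product of its native pathway, in case the annotation is wrong. Then build versions with alternative junctions and with a well-characterized malonyl donor. Compare soluble protein and both absolute titres under your present culture conditions. If several soluble hybrids still make little desmethyl product, investigate whether the ketosynthase or later domains handle the altered substrate poorly.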